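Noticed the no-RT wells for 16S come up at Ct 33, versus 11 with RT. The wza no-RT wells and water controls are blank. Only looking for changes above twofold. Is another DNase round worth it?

No, another DNase round isn't worth it. A gap of 22 cycles means that DNA contributes roughly one part in four million of your 16S signal, assuming efficient amplification. The usual rule of thumb asks for a gap of at least five cycles, or about 3%, and ten is comfortable. Your background can't produce or hide a twofold change, while another treatment and cleanup could cost you RNA.

A late 16S signal without RT is very common. E. coli has seven rRNA operons, so these primers pick up traces of genomic DNA that a single-copy target misses, and polymerase preparations often carry a little bacterial DNA too. The blank wza no-RT wells are the more useful result, because they show that DNA isn't detectably contributing to the transcript you care about.

Go ahead with the analysis, and keep including a no-RT control for each new RNA preparation. I'd only retreat a sample if its no-RT signal came within about five cycles of the matching RT wells, which is most likely when wza is barely expressed.

The one thing I'd check is the 16S Ct of 11, since it's early enough to overlap the default baseline window on some instruments. Look at the curves and make sure that the baseline ends a couple of cycles before they start to rise. Next time, diluting the cDNA a further 100-fold for the 16S wells, identically for every sample, will bring them to about Ct 18.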